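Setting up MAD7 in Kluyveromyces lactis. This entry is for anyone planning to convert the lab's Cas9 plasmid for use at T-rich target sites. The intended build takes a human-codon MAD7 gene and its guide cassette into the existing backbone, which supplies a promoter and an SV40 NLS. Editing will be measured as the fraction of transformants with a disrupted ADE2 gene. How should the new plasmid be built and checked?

Keeping SV40 and varying only guides can miss a limiting tag. In Komagataella phaffii, human-codon MAD7 on an episomal HTX1 vector disrupts GUT1 poorly with SV40 and far better with that host's Set7 NLS. In K. lactis, this is a risk to check.

1. Build a C-terminal Set7 NLS version alongside SV40, to isolate the tag's effect.
2. Compare several human codon optimizations, since these matter in K. phaffii too.
3. Transform 100 ng each with one shared guide, and score about 40 random colonies each, for a fair comparison.
4. Adopt Set7 if it is far higher.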